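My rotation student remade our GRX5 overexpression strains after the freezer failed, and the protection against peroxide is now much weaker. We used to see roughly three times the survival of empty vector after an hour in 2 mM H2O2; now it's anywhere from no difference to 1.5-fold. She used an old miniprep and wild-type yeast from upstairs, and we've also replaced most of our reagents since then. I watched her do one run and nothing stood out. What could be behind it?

My first suspect is the upstairs yeast.

1. Backgrounds differ in peroxide tolerance, and petites add scatter. Confirm the genotype and growth on glycerol, and get the original parent if it differs. Protection by an extra mitochondrial protein can show in BY4741, whose respiratory regulator Hap1 is defective, yet vanish in W303. That's unproven for Grx5, so if she made that swap, test whether restoring HAP1 in BY4741 weakens protection.
2. The miniprep may be wrong or expression uneven. Sequence the whole plasmid, maintain selection, and check Grx5 levels in several transformants.
3. The effective dose may have changed, since old peroxide weakens and medium and cell density affect killing. Dilute it fresh and test 0.5 to 4 mM at OD600 0.5.

Compare absolute empty vector survival with your old records first. A shift suggests strain or dose, while unchanged survival suggests the plasmid but doesn't clear the strain. Then run both parents side by side across those doses, with three transformants per plasmid.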